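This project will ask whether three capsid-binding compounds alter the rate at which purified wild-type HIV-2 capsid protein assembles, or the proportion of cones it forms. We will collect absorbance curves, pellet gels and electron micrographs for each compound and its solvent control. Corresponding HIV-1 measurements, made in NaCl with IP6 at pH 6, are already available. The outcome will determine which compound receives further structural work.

**Reference conditions.** Inhibition is measurable only if the solvent control assembles. Copying the HIV-1 buffer would probably leave nothing to inhibit, since even 3 M NaCl plus IP6 does not normally support HIV-2 assembly. We will use 1 M potassium glutamate, which acts within minutes, with 50 mM potassium HEPES, 1 mM IP6 and 200 µM protein, added last. Reactions will run for one hour at 37 °C and pH 7.0, because acidic controls would contain mostly spheres and obscure any loss of cones.

**Validation.** Findings on the salt dependence are inconsistent among laboratories. We will first test glutamate against chloride without compounds, proceeding only when turbidity, pelleting and microscopy together indicate ordered assembly.

**Outcomes.** We will compare blank-corrected slopes at 350 nm with the solvent control, reducing glutamate to about 0.7 M throughout if rates are too fast. Cone fraction will be cones divided by all classified particles, counting at least 50 over several grid positions.

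**Interpretation.** Uneven deposition makes small shape differences unreliable. Differences from the HIV-1 data may reflect the buffers as well as the proteins.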